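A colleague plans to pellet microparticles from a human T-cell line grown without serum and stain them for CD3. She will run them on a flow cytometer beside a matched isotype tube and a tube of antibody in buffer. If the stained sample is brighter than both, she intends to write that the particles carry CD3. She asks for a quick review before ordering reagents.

Neither control pairs the CD3 antibody with particles that lack CD3. Leukocyte microparticles often outshine isotype and buffer controls with antibodies against antigens their parent cells never make, so her test could pass without any CD3.

She should prepare particles identically from at least two CD3-negative cell types, such as B cells and monocytes, since one alone can miss false staining. Keeping her controls, she should stain equal particle amounts at one antibody concentration. She can claim CD3 if her sample repeatedly exceeds every negative. Otherwise, she should report no specific staining detected.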